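Dear student,

A fluorescent dye assay is meant to tell you how much DNA a tube holds, so that you can mix samples fairly. With phage T4 it reports too little, probably because the bases carry sugars that obstruct the dye, and the mixture ends up overloaded with T4.

A panel of reference viruses is meant to reveal which infection a sheep's antibodies came from. Yet if swine fever virus is represented by genotype 1 alone, infection with one of its relatives can be labelled border disease, possibly because surface features vary. Each method trusts one representative to speak for a varied family.

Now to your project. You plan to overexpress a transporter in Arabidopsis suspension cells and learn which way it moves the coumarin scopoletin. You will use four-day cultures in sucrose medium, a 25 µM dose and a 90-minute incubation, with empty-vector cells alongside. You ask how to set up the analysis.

Your compound may become a family too, once cells get to work on it, and an assay for the original member would understate their contents. Arabidopsis can turn scopoletin into its glucoside, scopolin. In tobacco cells fed the related fraxetin, an exporter can raise the free compound while depleting the much larger conjugate pool, giving a false appearance of import. For your cells, that reversal is only a suspicion.

Begin by comparing fed and unfed controls by LC-MS, which should expose both derivatives and native background. If conversion is negligible, scopoletin in cells and medium will do. Otherwise, infer direction from parent plus conjugates in both fractions, using a scopolin standard for the glucoside. Sum the moles, confirm similar recovery across lines, and call it net export only if expressing cells retain a smaller share and their medium holds more.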